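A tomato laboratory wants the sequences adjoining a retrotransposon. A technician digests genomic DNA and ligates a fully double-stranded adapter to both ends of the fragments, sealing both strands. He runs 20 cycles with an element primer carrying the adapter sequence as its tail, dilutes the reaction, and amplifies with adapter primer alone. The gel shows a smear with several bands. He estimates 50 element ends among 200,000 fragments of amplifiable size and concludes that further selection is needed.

Question 1. When does counting potential templates exaggerate background?

It does so when unwanted molecules must acquire both tails through inefficient priming. With linear enrichment followed by one to three permissive cycles with a highly degenerate primer, a junction needs one rare event and background needs two. Discrete bands are then expected to be junctions, provided single-primer controls lack them.

Question 2. Is the technician's count a fair guide?

Yes, it is. Ligation has already put primer sites on both ends of ordinary fragments, so no rare priming event holds them back. His 50 ends yield at most about 1,000 linear copies per genome, against 200,000 competing fragments. Background should dominate by a factor of a couple of hundred, and the bands could simply be abundant repeats.

Question 3. What should he do next?

He should add selection as planned. A standard choice is to remake the library with a splinkerette adapter, whose primer site appears only after extension from the element. He can then amplify with element and adapter primers, nest, and confirm the boundaries by sequencing.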